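A plant scientist might assume that fluorescence at photosystem I's wavelength comes from photosystem I. In frozen leaves, however, photosystem II emits a long tail across that band, and the extra light exaggerates the apparent energy transfer between them.

In flow cytometry, the drug trans-Ned 19 can register in the channel reserved for green fluorescent protein, so treated cells without that protein are scored as positive. Both errors arise from assigning two sources of light to one.

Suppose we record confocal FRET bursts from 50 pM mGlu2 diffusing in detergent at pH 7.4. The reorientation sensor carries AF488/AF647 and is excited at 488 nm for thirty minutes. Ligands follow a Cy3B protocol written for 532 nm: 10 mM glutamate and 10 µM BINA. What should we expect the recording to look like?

An ingredient in 200,000-fold excess is meeting a new excitation wavelength, and needs to emit very little to compete with the target.

| Case | Wanted light | Extra source |
|---|---|---|
| Leaf | Photosystem I | Photosystem II |
| Cells | Reporter | Drug |
| mGlu2 | Dye bursts | Probably BINA fluorescence |

Expect a raised baseline with less distinct bursts, and lower apparent FRET if the extra light enters the donor channel. The analogy only prompts the question. That BINA interferes at 488 nm while working near 532 nm is a particular observation, qualitative and from one setup.

For AF488, reduce BINA to 1 µM and retain 10 mM glutamate. Bursts should then stand out, with reorientation still complete. Check that a protein-free ligand blank lies well below the burst threshold, about 6 kHz for a 0.16 ms interphoton limit, and subtract each channel's background. Finally, test both doses on the Cy3B reorientation sensor, where their active fractions should agree.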